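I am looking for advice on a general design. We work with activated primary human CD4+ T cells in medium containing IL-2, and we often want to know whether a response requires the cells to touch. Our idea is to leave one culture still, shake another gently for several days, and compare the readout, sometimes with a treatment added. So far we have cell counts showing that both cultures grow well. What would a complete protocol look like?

Build the protocol around measuring activation in both cultures. Shaking can leave these cells with less surface CD25 and ICAM-1, even though they were activated beforehand, receive IL-2 and grow normally. For any readout that increases with activation, a simple two-culture comparison may therefore give contact too much direct credit.

Begin with a common activation for each donor. Distribute those cells into the same kind of plate at the same concentration and fill volume. Should shaking demand broader wells, keep a still culture in that format too, because spreading cells out also reduces their encounters. Whenever you use a treatment, both the still and shaken plates need wells with and without it.

Take samples for staining on the day you distribute the cells, roughly two days later, and whenever you collect your readout. Report each marker's brightness over the whole live, single-cell population together with the fraction positive. That fraction alone can stay flat while expression declines.

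Next comes the key calculation. Using untreated wells, obtain d = log2(shaken intensity / still intensity) for every donor and both markers. Plan on d being below zero. However, this expectation rests on little evidence, and findings vary from lab to lab, so confirm it in a pilot. The gap may be smaller with matched plates or an orbital shaker. Use the pilot's mean and standard deviation to size the main experiment, and mark any advance sketch of the gap as schematic.

Express treatment effects as log2(treated / untreated), once for still wells and once for shaken wells, and pair them by donor. Shaken cells can still upregulate both markers from their lower baseline.

Finally, establish that shaking gave fewer clusters with no loss of viability. If the markers dropped, write that your readout reflects agitation, contact and activation state together. To examine contact further, restrict it without motion, for example with an LFA-1 blocking antibody.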